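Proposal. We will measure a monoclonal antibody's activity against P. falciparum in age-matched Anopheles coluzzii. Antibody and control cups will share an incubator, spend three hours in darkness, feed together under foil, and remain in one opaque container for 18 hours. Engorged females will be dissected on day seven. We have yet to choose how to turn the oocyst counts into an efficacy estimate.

Review. Handling that itself changes an outcome can distort an efficacy estimate if the arms receive unequal amounts of it. Darkness around the meal is such a step: it raises oocyst prevalence and intensity regardless of matched feeding, so dark controls can make a lit treatment group appear protected.

Here both arms follow one regime throughout, which is the condition under which a direct comparison works. No lighting correction or additional arm is needed. Calculate efficacy as 100 × (1 − treated/control), for both prevalence and mean intensity. Report the control values alongside, looking for at least 50% prevalence and five oocysts per midgut.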